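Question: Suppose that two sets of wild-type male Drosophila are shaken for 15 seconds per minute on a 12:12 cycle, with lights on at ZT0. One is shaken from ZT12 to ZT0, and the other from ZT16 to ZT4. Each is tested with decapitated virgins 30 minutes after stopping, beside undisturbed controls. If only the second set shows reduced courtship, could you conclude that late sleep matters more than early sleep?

Model answer: Sliding a treatment along the clock also slides any test that follows at a fixed delay. Whenever two things move together, a difference cannot be assigned to either alone.

Here, both the hours of lost sleep and the hour of courtship change. Dawn arousal might mask sleep pressure in the first set, although this is untested. Crediting late sleep could therefore give it an importance that belongs to test time, and calling the first schedule harmless could overlook a hidden deficit.

The supposed pattern is the expected one: ZT12-ZT0 leaves courtship roughly intact, while ZT16-ZT4 reduces it. It shows that the schedule matters. Duration matters too, since sixteen hours impairs courtship severely whether it ends at ZT0 or ZT4. Map this by crossing both durations with both end times, each with undisturbed controls.

Before blaming sleep loss, compare ZT12-ZT4 at 15 seconds per minute with ZT20-ZT4 at 30. Total shaking and test time are then equal, so greater courtship after eight hours would argue against mechanical stress alone.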